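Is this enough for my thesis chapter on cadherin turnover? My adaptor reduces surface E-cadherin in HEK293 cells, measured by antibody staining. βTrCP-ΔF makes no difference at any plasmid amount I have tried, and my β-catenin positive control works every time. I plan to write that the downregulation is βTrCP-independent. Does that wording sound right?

Best answer: Write "inconclusive" for now. ΔF can rescue one substrate yet miss another dependent one regardless of dose, though nobody knows how commonly.

Make a sequence-verified βTrCP1/βTrCP2 double knockout and two single-paralog add-back lines. They aren't necessarily interchangeable; HIV-1 Vpu mostly needs βTrCP2. Calculate staining without adaptor over staining with it in each line. A drop toward one, reversed by add-back, shows dependence. Run your adaptor's ligase-binding mutant alongside wild type throughout. Their difference should disappear in the knockout, but may persist if the mutation breaks other interactions.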